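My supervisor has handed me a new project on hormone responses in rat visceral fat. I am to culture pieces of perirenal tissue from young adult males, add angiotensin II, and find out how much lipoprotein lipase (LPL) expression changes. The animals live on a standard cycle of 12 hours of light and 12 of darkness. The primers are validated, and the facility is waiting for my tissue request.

My first instinct is to request fed rats two or three hours after lights-on, leaving the day free for culture. Feeding them is right, since a 12-hour fast can wipe out LPL suppression. But feeding alone will not secure a response. Fat collected at lights-on or in the middle of the night can ignore the hormone, whereas fat collected halfway through or at the end of the light period responds. My convenient slot is untested and sits close to a bad one.

The likely link is phospholipase C β4 (PLCβ4), which passes on the inhibitory signal and rises hours after the night's meals. I cannot count on overnight culture to erase the condition in which the tissue arrived.

I will therefore request euthanasia starting six hours after lights-on, once I have checked the room's timer. Extra animals will go just afterward, and I will log them individually. The request will also specify food and water right to the end, holding cages included.

At the bench, I will dissect without delay and freeze a sample. Inguinal fat stays out of these dishes, because the hormone pushes its LPL upward. Every rat will contribute both vehicle and treated explants, with identical preincubation. My reference treatment will be 1 µM for 18 hours, although that is far above physiological levels.

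For the readout, ΔCt is LPL Ct minus reference-gene Ct, ΔΔCt is treated minus vehicle ΔCt for the same rat, and fold change is 2^(−ΔΔCt).

Support for this schedule is modest, so I will first compare ΔΔCt from lights-on and six-hour collections, then use the scatter to choose animal numbers. If LPL stays flat, I will check my log, the food records and PLCβ4 protein before calling the hormone inactive. Phorbol myristate acetate at 10-100 nM should still lower LPL if everything beyond PLCβ4 works.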